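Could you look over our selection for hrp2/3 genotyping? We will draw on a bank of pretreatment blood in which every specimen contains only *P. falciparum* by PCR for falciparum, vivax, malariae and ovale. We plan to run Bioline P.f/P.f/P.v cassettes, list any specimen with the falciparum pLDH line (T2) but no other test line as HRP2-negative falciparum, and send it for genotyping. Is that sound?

Yes, it is. A solitary T2 misleads when the cassette is the only evidence of species, because some malariae and ovale infections give that pattern on this test. Experience of this differs among laboratories, and anyone assigning species from the strip should check their lots against PCR-typed blood. Your bank has already been typed for all four species and holds falciparum alone, so you need no extra panel or holding category.

Run the cassettes according to the instructions, read them within the stated time and repeat any that lack a control line. Record each test line separately.

For the selected specimens, assay both hrp2 and hrp3, with intact and deleted control DNA. Amplify single-copy falciparum genes as well, so that scarce or degraded DNA is not mistaken for a missing gene. The absent HRP2 line makes a specimen a candidate, and the genotype settles whether it carries a deletion.

List the T2-only specimens as falciparum and send them for genotyping as you proposed.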